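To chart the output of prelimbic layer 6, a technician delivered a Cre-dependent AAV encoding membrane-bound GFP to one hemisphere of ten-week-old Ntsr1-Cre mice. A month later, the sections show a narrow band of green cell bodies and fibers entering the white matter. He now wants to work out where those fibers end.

The usual approach follows the fibers to thalamus, wrongly treating motor cortex expression as a guarantee. GFP appears wherever infected cells express Cre, so their identity determines the destination. Prefrontal reports conflict: GN220 can mark only sparse layer 5a neurons that richly innervate accumbens, while a line listed as GN209 marks primarily layer 6 corticothalamic neurons. Since founder effects are untested, genotype cannot settle identity. Therefore, confirm your line, counterstain with calbindin, Ctip2 and FoxP2, count cells by layer, and image immunostained axons in both accumbens and thalamus.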